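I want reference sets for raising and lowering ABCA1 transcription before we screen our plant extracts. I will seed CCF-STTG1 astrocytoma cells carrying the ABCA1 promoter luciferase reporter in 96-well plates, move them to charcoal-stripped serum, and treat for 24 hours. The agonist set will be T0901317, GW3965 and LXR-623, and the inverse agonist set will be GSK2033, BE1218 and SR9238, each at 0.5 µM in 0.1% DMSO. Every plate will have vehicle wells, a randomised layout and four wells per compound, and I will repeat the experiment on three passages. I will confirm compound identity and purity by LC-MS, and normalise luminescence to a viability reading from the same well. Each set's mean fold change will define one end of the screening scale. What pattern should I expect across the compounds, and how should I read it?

Before averaging by label, I should ask whether each label holds for this promoter in these cells. A nuclear receptor ligand's direction depends on which coregulators it recruits, and close analogues can differ. That cannot tell me which compound will break ranks. It took direct measurement to find that BE1218, although called an inverse agonist, tends to raise this ABCA1 reporter as a partial agonist. The evidence is narrow, so my own plates must confirm it.

I expect the three agonists to raise the signal, BE1218 to lie between vehicle and T0901317, and GSK2033 and SR9238 to fall below vehicle. Including BE1218 in the lower mean could cancel much of the real suppression and distort every extract's score.

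I will first run a short concentration series of each compound, spanning 0.5 µM, beside vehicle and T0901317, and assign sets by measured direction at my working dose. Only reproducible suppressors will define the lower end. If BE1218 rises, I will keep it as a separate intermediate reference.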